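An extra band appears on a DNA footprinting gel where the thymine substitute aminoallyl-dU should leave a gap. Reactions meant to cut at guanine and adenine cut there too, by an unknown mechanism, and the band can pass for an exposed guanine. In general, chemistry aimed at one group can alter another, with products that look legitimate.

**Exercise**

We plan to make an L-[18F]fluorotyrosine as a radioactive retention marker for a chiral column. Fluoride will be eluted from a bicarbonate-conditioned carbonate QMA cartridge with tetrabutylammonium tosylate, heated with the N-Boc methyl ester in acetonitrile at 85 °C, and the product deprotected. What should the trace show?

**Solution**

Heated labeling is also assumed to touch one site, but can reach others and multiply the products. The alpha carbon corresponds to the modified base, and its inversion, probably through proton removal, supplies the extra signal. Expect two peaks, roughly 60:40 L to D. The second could be mistaken for a column fault.

Unlike the gel band, this needs preventing, because the marker must be one compound. Tosylate offers little protection, and bicarbonate conditioning makes its eluate more basic than a water rinse does. Rinse with 2 mL of water only. More importantly, use the N-trityl tert-butyl ester, which appears to hold its configuration far better, and confirm one product peak under conditions that resolve a racemic standard.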